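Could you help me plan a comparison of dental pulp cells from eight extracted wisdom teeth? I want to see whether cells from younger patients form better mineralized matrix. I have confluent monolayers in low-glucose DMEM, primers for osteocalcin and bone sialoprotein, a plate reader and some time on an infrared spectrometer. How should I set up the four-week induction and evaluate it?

Give the cells sodium phosphate directly, starting at 3 mM, and leave out the customary β-glycerophosphate. Its breakdown depends largely on alkaline phosphatase, so free phosphate would vary between patients, climb as cultures mature and fall at every feed. Phosphate shifts both of your markers, which could create or conceal an age effect.

1. Blend 0.3 M dibasic and monobasic sodium phosphate at about 4:1 until the pH is 7.4, then sterilize by filtration.
2. Add 1 mL per 100 mL of low-glucose DMEM containing 10% serum. Total phosphate will be near 4 mM. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, which are workable concentrations rather than established optima.
3. Pilot 2, 3 and 4 mM additions first. The recommendation rests on thin evidence from marrow cells, and other groups' findings are mixed. Test spent medium to see whether phosphate holds steady with pulp cells.
4. Induce confluent layers on gelatin-coated plastic for 28 days, making medium weekly and feeding twice a week. For RNA, also induce each patient's cells without added phosphate.
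5. Wash and fix the mineral wells using Tris-buffered saline, since phosphate buffers would contaminate the assay. Scrape into 1 M hydrochloric acid, leave for 48 hours at 37 °C, and spin down.
6. Assay the supernatant for calcium with o-cresolphthalein complexone and for phosphate with malachite green. Report both amounts and moles of calcium divided by moles of phosphate.

Choose a dose that gives measurable mineral with a ratio near bone's 1.63, and use it for all eight patients. A value approaching 1 suggests nonspecific precipitate, which your infrared spectra could miss. Avoid raising the dose just to get heavier deposits. The ratio also counts protein-bound ions, so you will need X-ray diffraction before naming the mineral phase.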